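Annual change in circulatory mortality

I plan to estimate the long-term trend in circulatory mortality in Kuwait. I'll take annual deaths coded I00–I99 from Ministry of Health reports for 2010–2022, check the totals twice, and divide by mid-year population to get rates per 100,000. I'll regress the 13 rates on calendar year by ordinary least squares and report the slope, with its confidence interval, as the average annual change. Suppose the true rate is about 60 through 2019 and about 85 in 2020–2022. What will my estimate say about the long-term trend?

Your regression effectively compares late years with early ones and credits any difference to the steady passage of time. Here the last three years also differ by coinciding with the pandemic, when infection, disrupted care, death certification and expatriate departures could all have moved the rate. Checking the totals removes none of that.

One might hope that ten ordinary years would dilute three unusual ones, but the unusual years all sit at one end, where they have the most leverage and nothing balances them. With years centred on 2016, the squared distances sum to 182. The excess of 25 falls at positions 4, 5 and 6, giving a slope of 25 × 15/182, or about 2.1. The same excess in 2015–2017 would give a slope of zero.

The confidence interval will not warn you. Treating the misfit as independent scatter gives a standard error of about 0.58 and a 95% interval of roughly 0.8 to 3.3. The fitted line runs from 53 in 2010 to 78 in 2022, passing through 72 in 2019, when the true rate was still 60.

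You will therefore report an apparently significant rise of about 2.1 per 100,000 per year, which misrepresents a flat decade followed by a jump. Plot the rates, fit 2010–2019 separately, and report 2020–2022 as an excess of about 25 per 100,000, or 42%, over that baseline. A period indicator in the regression does the same job. The underlying slope is about zero, and only later years can show whether the jump persists.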